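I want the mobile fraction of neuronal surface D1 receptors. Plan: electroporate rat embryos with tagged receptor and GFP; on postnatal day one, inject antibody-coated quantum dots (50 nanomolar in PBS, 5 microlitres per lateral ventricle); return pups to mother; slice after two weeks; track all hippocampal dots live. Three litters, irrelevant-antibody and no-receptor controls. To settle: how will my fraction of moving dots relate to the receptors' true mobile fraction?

If I imagine getting the wrong fraction despite clean controls, I have to ask what those controls establish. Irrelevant antibody and receptor-free tissue can show that retention depends on binding the tag. Neither shows that a dot is still on a surface receptor when I image it.

Could microglia have taken the dots before they arrived? Some uptake and inflammation are plausible, but they would have to intercept most of roughly 150 billion particles per ventricle within the few hours needed to reach the adjacent hippocampus. That seems unlikely, and heavy engulfment would also show up in the control animals.

The two-week wait is much harder to defend. Surface D1 receptors are internalized, recycled and degraded over hours to days. Even with a generous half-life of roughly two to three days, only about 1 to 4% of the originally labelled receptors would remain after fourteen days. Meanwhile, the growing neurons insert new, unlabelled receptors, and free dots are cleared. The fluorescent cores can outlast both antibody and receptor, remaining in endosomes and lysosomes or passing to phagocytes. Because that accumulation began with specific binding, the controls could look excellent. Tracking all dots would then count trapped particles as immobile receptors, while some moving dots would be vesicles under transport.

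I therefore expect sparse, largely intracellular dots whose moving fraction substantially underestimates the true surface mobile fraction and cannot be corrected to give it. I would slice within a few hours of injection, injecting at about two weeks of age if that is the age of interest. I would also analyse only single, blinking dots on GFP-positive dendrites, and confirm that they are outside the cell with a membrane-impermeant quencher or an acid strip.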